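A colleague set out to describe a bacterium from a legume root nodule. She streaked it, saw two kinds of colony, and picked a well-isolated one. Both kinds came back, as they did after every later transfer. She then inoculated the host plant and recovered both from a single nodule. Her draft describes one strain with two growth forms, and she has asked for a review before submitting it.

Plates like these can arise when two different bacteria stay together, probably in clumps. A clump lands on the agar and grows into one tidy colony containing both, and the next streak shows two types again. The partners can also occupy one nodule, even if only one can nodulate. A mixture could therefore have passed both of her checks, and persistence does not establish dimorphism. She should treat the culture as a suspected mixture and proceed as follows.

1. Run BOX-PCR on at least three independent cultures. Markedly different patterns suggest a mixture, while a single variable band means little.
2. Suspend a single colony in buffer containing sodium deoxycholate, and vortex at maximum speed for five minutes. This is the essential step that her attempt lacked. With no established concentration to follow, she should try a dilute series and a control without detergent. Both types must survive the chosen treatment, or the death of one will look like successful purification.
3. Plate dilutions, wait at least a week, and pick several colonies of each kind. Fast growers show in about two days, but bradyrhizobia take five or more.
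4. Check that every line now produces one morphology and a repeatable fingerprint.
5. Inoculate plants with each line separately, alongside uninoculated plants. A pure nodulator should return only its own type. Keep lines that form no nodules, as they may be companions.
6. Identify the lines by 16S sequencing, backed by housekeeping genes or MALDI-TOF. Compare fingerprints even when species names agree, and test unexpected nodulators for nodC and nifH.

Distinct lines that breed true should be described as co-isolated strains, with her measurements repeated on each. Dimorphism becomes plausible if the types match genetically, particularly if well-dispersed cells regenerate both. Nobody can give her good odds in advance, because the evidence is limited and clumping remains an inference. For now, the draft should report two colony types with purity unresolved.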